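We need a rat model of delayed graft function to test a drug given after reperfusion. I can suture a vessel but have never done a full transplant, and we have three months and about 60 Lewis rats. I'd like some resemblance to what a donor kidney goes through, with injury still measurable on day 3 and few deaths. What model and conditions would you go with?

I'd use an in situ cold flush of the left kidney, followed by warm ischemia and right nephrectomy. This mimics flushing, cooling and rewarming without anastomoses, whereas learning transplantation could consume most of your time and rats.

- Use 250 to 300 g males under isoflurane, with buprenorphine and core temperature at 37°C.
- Clamp the aorta above and below the left renal artery, and clamp the renal vein near the cava. Flush 2 to 3 mL of heparinized HTK at 4°C through the aorta, venting through a small renal venotomy.
- Clamp the renal artery, repair both holes with 10-0, and release the aorta promptly.
- Cool the kidney in a slush cup for 30 minutes, then allow about 35 minutes of warm ischemia.
- Reperfuse, remove the right kidney and give 3 mL of warm saline subcutaneously.

Don't treat cold saline as a substitute for HTK. It is unbuffered and may promote cell swelling, so it can worsen and prolong injury even with brief ischemia. This may not hold in every lab, so if you must use it, pilot shorter warm times and check day 3 creatinine and survival.

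Spend six rats practicing and twelve comparing 25, 35 and 45 warm minutes. Choose the shortest that leaves day 3 creatinine at least twice normal. That leaves about 14 each for drug and vehicle, six shams and spares. Randomize after reperfusion, measure creatinine daily and score histology blind.

If flushing isn't reliable within three weeks, use a 40 to 45 minute warm clamp with right nephrectomy. If your drug targets prolonged storage injury, find a transplant collaborator.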